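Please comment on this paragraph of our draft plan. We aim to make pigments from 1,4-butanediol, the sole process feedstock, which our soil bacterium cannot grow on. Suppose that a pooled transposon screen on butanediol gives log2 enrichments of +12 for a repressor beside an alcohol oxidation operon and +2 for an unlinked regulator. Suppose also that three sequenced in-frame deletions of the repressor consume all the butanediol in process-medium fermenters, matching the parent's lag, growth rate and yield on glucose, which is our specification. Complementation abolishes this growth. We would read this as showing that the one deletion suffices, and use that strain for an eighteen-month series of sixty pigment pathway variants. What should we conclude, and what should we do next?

The proposed reading depends on the deletion itself producing the growth seen in the fermenters. The strongest alternative is that losing the repressor only opens the door, allowing slow oxidation of butanediol while a second mutation, perhaps in the unlinked regulator, supplies efficient growth. Complementation would abolish growth under either account, since it shows that loss of repression is necessary without showing that it is sufficient. A hidden second change could matter over eighteen months if variants were built from stocks that lacked it.

That alternative makes predictions, however. Rare mutants arising on butanediol would need time to take over, giving a long lag that would probably vary between cultures. All three deletions instead match the lag of the parent on glucose. A mutation acquired during construction would have to recur in three sequenced strains, with no evident selection for it. One already present in the parent would be inherited by every pigment variant and would do no harm. The very large transposon enrichment also fits a single disruption being enough.

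The weaker hit could mean that a second step still limits growth. Yet a fourfold enrichment, against roughly four thousandfold for the repressor, could reflect slight growth or better survival on products released by neighbours in the pool. Even if the effect is real, the deletion already meets the specification, so a double mutant has no shortfall to repair.

Growth on another medium component, or mere conversion of butanediol to an excreted acid, would also undermine the conclusion. Neither fits complete consumption of the sole feedstock with the specified biomass yield. Poor transfer from screen to process is likewise answered, because the measurements come from fermenters with process medium. Pigment pathways may add burden or compete for precursors, but that is what the variant series will measure.

The single-deletion account is much the stronger, and confidence in it is high. The paragraph should conclude that the deletion suffices for the stated growth specification, and the sixty pigment variants should go ahead in that strain as planned.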